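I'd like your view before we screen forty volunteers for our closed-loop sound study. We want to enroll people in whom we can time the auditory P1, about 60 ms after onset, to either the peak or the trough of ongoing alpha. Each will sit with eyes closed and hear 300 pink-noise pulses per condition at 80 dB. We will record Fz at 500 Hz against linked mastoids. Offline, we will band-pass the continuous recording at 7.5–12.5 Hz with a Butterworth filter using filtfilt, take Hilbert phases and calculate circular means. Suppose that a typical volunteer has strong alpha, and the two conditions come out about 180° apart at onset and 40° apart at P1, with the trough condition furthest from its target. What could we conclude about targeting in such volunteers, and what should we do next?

At face value, your result suggests that targeting works at onset but fails by P1, especially for troughs. Could ordinary timing errors do that? A fixed delay would shift both conditions together and preserve their separation, as would a misjudged alpha frequency. Frequency jitter would mainly broaden the distributions, and strong alpha makes poor signal an unlikely explanation.

The conditions lose 180° − 40° = 140° of separation in 60 ms. For two steady oscillations, that requires a frequency difference of 140/(360 × 0.06), or about 6.5 Hz, wider than your whole passband. Something related to the sound is more plausible.

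An 80 dB pulse evokes a substantial response at Fz against mastoids, with energy in the alpha band. Adding the same waveform to opposite oscillations pulls both measured phases toward its own. Since P1 is positive there, the trough condition could well suffer most, even with perfect targeting. True phase resetting could also produce convergence, and these circular means cannot distinguish it from addition.

Nor is the onset value a clean check. Because filtfilt runs backward as well as forward, it spreads the evoked response into earlier samples, and the Hilbert transform also uses later data. The onset separation is encouraging, but you cannot conclude that trough targeting failed, or exclude anyone on that basis.

Before screening all forty, I would add interleaved silent trials for both targets in a few volunteers, with the algorithm running and logging triggers exactly as usual. Apply the same analysis 60 ms after the would-be onset, and base enrollment on phase error and concentration in those trials. Keep them a couple of seconds clear of real pulses, and include the measured audio delay in their timestamps.

I expect the silent conditions to remain roughly opposite and near their targets at P1 latency. I am fairly confident of the separation, and less so of each person's absolute accuracy.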